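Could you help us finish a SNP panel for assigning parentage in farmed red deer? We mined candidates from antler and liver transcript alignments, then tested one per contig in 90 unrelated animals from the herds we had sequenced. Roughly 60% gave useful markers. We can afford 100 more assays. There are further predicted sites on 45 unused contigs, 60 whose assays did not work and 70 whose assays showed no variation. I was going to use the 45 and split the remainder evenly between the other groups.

Predicted SNPs on one transcript contig often draw their support from the same few reads. If one proves monomorphic, those reads may contain errors or represent a rare haplotype, making the rest doubtful. Technical failure carries over much less, probably because an intron or flanking variant affects only the oligos that overlap it. An even split would therefore spend assays on your poorest candidates while better ones went unused.

Order all 45 unused contigs and 55 of the failed ones, moving off the previous oligo sites. Keep the 70 invariant contigs in reserve, regardless of design score. Where you have a choice, take sites whose minor allele appears in over two reads from different deer. This is an untested precaution, but its bias towards common alleles suits parentage work.

Plan on around 60 new markers. Any reserve contigs you substitute should return nearer 40%, or two-thirds of your original yield. Support for that ratio is slim, so tally assay success and polymorphism among working assays by group, with binomial intervals, before relying on it again.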